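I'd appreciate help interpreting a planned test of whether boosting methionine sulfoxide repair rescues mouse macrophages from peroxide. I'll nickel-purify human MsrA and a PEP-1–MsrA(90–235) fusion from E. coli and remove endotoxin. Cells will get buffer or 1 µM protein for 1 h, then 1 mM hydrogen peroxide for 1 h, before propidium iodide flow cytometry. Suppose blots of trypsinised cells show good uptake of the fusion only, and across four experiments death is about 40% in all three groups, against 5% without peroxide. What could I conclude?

The tempting reading is that extra methionine sulfoxide repair does not protect these cells. If that were wrong despite good controls, the unseen step would lie between delivering protein and delivering activity. Trypsinised-cell blots support uptake, and the peroxide control establishes killing, but neither measures repair.

A PEP-1 tag could disturb folding, although terminal tags are often tolerated. The construct boundaries matter much more. MsrA attacks the sulfoxide using the cysteine in its conserved GCFWG motif, at about residue 74 of the 235-residue human protein. A fragment spanning 90–235 retains the C-terminal recycling cysteines but lacks this essential nucleophile and part of the core fold. It is almost certainly inactive. Endosomal trapping could also make uptake look better than cytosolic delivery, but even perfect escape would not help this fragment.

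The three groups therefore received buffer, a presumably active enzyme that stayed outside, and an inactive fragment that entered. None gained intracellular repair capacity, so about 40% death throughout is expected whether or not repair can protect.

The supported conclusion is only that these preparations did not protect against this challenge, leaving the hypothesis untested. The fusion should be rebuilt with the complete catalytic domain, using full-length MsrA or roughly residues 24–235, alongside a matched catalytic cysteine-to-serine control. Before repeating the challenge, it should be shown to reduce methionine-S-sulfoxide, reach the cytosol and raise MsrA activity in treated cells.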